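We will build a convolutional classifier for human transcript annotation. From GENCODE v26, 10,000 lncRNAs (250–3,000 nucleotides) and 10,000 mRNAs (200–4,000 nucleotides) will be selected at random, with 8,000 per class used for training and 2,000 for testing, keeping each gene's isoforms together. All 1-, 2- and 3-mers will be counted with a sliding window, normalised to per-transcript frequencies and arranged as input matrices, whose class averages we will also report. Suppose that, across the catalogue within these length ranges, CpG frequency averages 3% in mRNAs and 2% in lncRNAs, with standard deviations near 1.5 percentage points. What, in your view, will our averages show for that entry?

The relevant comparison is between the one-point class difference and the noise from drawing a sample. With a standard deviation of 1.5 percentage points and 10,000 transcripts, each class mean has a standard error of about 0.015 points, and their difference has one of about 0.02. The gap is nearly fifty times that, so an unlucky draw cannot plausibly erase it. Using only the 8,000 training transcripts barely changes this. Even if related isoforms cut the effective sample size fivefold, the gap would remain roughly twenty standard errors.

Short transcripts give sparse counts, since a 250-nucleotide lncRNA contains only about five CpGs. That noise is already included in the stated spread, however, and converting counts to frequencies removes the direct effect of length. The catalogue figures also refer to the same length ranges as the sample, so the differing cutoffs introduce no discrepancy.

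The CG entry should therefore average very close to 3% for mRNAs and 2% for lncRNAs, each within roughly 0.03 percentage points, or slightly more if isoforms are drawn together. Individual transcripts will overlap considerably, but the class averages will faithfully reproduce the catalogue difference.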